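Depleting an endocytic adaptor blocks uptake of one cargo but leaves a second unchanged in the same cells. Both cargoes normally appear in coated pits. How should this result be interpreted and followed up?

The likeliest explanation is that the adaptor is cargo-selective. Coated pits still work, but the first cargo needs this adaptor to enter them, while the second uses another. LDL receptor, for example, uses Dab2 or ARH, whereas transferrin receptor binds AP-2 directly.

First confirm the effect with an independent siRNA and rescue with a resistant construct. Measure uptake over roughly 2 to 10 minutes, strip or quench surface label, and normalize to surface binding at 4°C. Then work through the possibilities:

- Selective recruitment predicts that the first cargo accumulates on the surface and no longer concentrates in clathrin spots by TIRF, while the second still does. Mutating its sorting motif or the adaptor's cargo-binding site should reproduce the defect.
- Incomplete depletion may leave enough adaptor for the more efficiently captured cargo, even when the first is fully blocked. Knockout or acute degradation would then affect both. This may not hold for your adaptor, so check by plotting each cargo's uptake against measured residual protein, reaching 90% loss or more, before calling the second independent.
- The second cargo may use a redundant adaptor or switch routes. Co-deplete the likely adaptor, and deplete clathrin thoroughly to check that uptake still depends on it.
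- The first cargo's receptor may be missing from the surface because its expression or recycling has changed. Surface binding would be low, with normal uptake per receptor.

I'd start with surface levels and pit colocalization, labeling both cargoes in the same cells. Keep ligand concentrations low, since saturation can push uptake into other pathways.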